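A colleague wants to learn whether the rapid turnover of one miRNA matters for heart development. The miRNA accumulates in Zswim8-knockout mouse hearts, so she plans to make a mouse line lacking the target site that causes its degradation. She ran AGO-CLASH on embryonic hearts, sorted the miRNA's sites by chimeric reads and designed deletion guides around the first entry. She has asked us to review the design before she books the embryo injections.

The site should be chosen again before any mice are made. Chimeras demonstrate binding, but ordinary targets supply most of them, so her first entry may degrade nothing. She should retain even weakly recovered sites, then demand a perfect seed match, at most seven consecutive mismatches after it, six consecutive pairs within the miRNA's last 13 nucleotides, and positive phyloP scores for both paired segments. Survivors should be ranked by binding energy to the miRNA's 3′ region alone, most negative first. Because laboratories report mixed results, she should first test the leading deletions in cells.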